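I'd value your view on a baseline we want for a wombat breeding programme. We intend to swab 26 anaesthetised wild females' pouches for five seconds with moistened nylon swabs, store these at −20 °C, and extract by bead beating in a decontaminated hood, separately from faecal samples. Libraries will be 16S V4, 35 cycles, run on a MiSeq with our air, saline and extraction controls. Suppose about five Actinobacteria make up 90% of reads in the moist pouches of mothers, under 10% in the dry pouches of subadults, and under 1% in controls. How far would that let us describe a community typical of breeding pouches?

Pouch swabs may carry little DNA, so the first consideration is what the swab, saline and reagents add over 35 cycles. Contaminants dominate where template is scarcest, which should be in the blanks and probably the dry pouches. These five taxa show the reverse pattern. To explain 90% of reads, a contaminant would have to enter mothers' samples selectively while largely missing subadults and controls, which is implausible with shared materials and handling. Separate extraction also makes faecal carryover unlikely.

Collection and processing could favour some organisms. A brief wet swab may lift secretions from a moist pouch but mainly dust from a dry one, while freezing and bead beating affect cell types differently. However, freezing largely preserves DNA even when it kills cells, and bead beating helps recover tough Actinobacteria that gentler methods miss. Such biases could shift proportions severalfold, but turning under 10% into 90% requires a more than eightyfold change in their ratio to everything else. Identical processing is unlikely to produce that, although environmental DNA may well contribute to the subadult profile.

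The remaining limit is that reads are proportions. The five taxa could dominate because they multiply, because pouch secretions suppress other bacteria, or both. This affects the explanation without undermining the description, and 16S qPCR on the same extracts would help distinguish these possibilities.

The result would therefore support describing a low-diversity, Actinobacteria-dominated community as typical of mothers' pouches in the sampled population, provided the pattern recurs across individual mothers. It is a reasonable baseline for the programme, reported as relative abundance at about genus level and alongside the stage of the young. Since maturity, moisture and the presence of a joey vary together, it would not establish which produces the community, or whether these bacteria protect the young or predict breeding success.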